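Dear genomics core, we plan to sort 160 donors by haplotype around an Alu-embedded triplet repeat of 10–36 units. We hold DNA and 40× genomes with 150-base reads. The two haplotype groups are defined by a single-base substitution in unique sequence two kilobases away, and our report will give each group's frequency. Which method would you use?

Your locus has alleles that approach the length of a read, which can matter because long features are less often covered whole than short ones. That probably underlies the frequent miscalling of longer normal alleles when such repeats are sized from short reads.

For that bias to arise, however, the call must depend on reading across the variable stretch. Yours depends on one base, far from the Alu. Both versions are the same length and map uniquely, so each should receive about 20 reads in a heterozygote, whatever repeat lies downstream.

The existing genomes will do. Send us the alignments, and we'll call the SNP with our standard pipeline and quality filters, then return each donor's assignment and the group frequencies.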